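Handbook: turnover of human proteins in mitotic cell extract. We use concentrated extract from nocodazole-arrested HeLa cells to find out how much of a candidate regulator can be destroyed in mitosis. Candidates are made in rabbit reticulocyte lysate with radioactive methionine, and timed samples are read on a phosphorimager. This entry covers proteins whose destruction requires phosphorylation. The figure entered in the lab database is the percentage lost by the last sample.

Do not rely on the raw translation alone. Lysate kinases may have phosphorylated the candidate already. If moderate phosphorylation triggers destruction and heavy phosphorylation protects, extra molecules will escape and the database figure will be too low.

1. Divide the translation and leave one portion untreated as the reference.
2. Incubate another with alkaline phosphatase on agarose beads for 30 minutes at 37°C, using enough to leave only the fastest band. Soluble enzyme would carry over into the extract.
3. Spin each through a desalting column (about 6 kDa cutoff, in 20 mM Tris-HCl, pH 7.5) to remove beads and free label.
4. Assay similar counts in the same extract. Match lysate volumes, because its kinases survive desalting.
5. Sum all bands and divide by the time-zero sum, so that a shift is not scored as loss.
6. Compare endpoints. A later top band and fuller destruction after treatment indicate bias. If the curves agree, omit the treatment.

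The evidence comes from one transcription factor in frog egg extract, so run this comparison for each human candidate.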